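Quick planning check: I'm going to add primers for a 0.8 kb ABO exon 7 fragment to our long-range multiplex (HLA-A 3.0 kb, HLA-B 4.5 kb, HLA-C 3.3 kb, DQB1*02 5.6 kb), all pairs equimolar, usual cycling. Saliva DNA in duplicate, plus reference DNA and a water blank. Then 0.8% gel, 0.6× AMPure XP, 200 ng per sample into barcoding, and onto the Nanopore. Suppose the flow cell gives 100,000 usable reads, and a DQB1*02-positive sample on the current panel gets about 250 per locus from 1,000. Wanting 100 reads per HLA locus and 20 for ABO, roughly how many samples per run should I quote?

Let's follow an ABO molecule through the tube. During each long extension, it is copied early and then waits, while a 5.6 kb DQB1 strand needs roughly seven times as much uninterrupted synthesis. Its template is also likelier to be intact in saliva DNA. Could it take over? If, for illustration, it multiplies 1.8-fold per cycle against 1.6 for HLA, we get a roughly 30-fold excess after 30 cycles. As it accumulates, it ties up polymerase and brings on the plateau while the long products are still scarce.

Next it meets the beads, where we might hope to lose it. But 0.6× AMPure mainly removes fragments below roughly 500 bp, so much of it survives. We then measure out 200 ng, but the pores count molecules, and each nanogram of ABO holds about five times as many as a nanogram of HLA.

With equal reads across five loci, we would need 500 per sample, giving 200 samples. Merely equal masses push that to about 900 reads, or 110 samples. A 30-fold molar excess means 3,400 reads, or about 30 samples, and DQB1 could drop out altogether.

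So we shouldn't quote 200 for this design. Expect ABO to dominate and capacity to be a few tens of samples, with the actual figure needing a pilot. We should amplify ABO separately and add it at about 2% of the HLA mass, or titrate its primers well down. Once a pilot confirms the balance, roughly 150 to 200 is plausible, provided we have enough barcodes.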